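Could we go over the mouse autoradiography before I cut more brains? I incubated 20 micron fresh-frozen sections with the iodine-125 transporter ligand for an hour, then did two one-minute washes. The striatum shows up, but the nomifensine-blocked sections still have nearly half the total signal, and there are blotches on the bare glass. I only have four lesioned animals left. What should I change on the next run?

Change the washing first, since two minutes probably leaves too much free ligand. The blotches also suggest ligand sticking or drying on the glass. Save the lesioned brains and optimize on spare normal sections.

1. Compare your current wash with two five-minute and two twenty-minute washes in plenty of ice-cold buffer, each with an adjacent blocked section. Finish with a cold water dip and rapid cool-air drying.
2. Keep sections fully covered during incubation. If blank slides still blotch, try 0.1% BSA and fresh ligand.
3. If tissue background persists, lower the ligand concentration to below its Kd, and use fresh 10 to 100 micromolar nomifensine.

Aim for nonspecific binding below 20% of striatal total. If blocked sections still outline the striatum, blockade is incomplete, so try 10 micromolar GBR 12909.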